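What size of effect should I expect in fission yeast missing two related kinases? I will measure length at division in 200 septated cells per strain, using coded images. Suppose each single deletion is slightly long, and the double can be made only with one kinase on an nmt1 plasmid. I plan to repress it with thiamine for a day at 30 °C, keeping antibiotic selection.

Observer bias would be most people's concern, but coding the images takes care of it.

The less visible issue is that the rescue used to obtain the mutant is still there. Failure to get a genotype unaided can reflect the route taken, so it is weak evidence of lethality. Meanwhile, a repressed rescue gene may retain enough activity to mask its own deletion.

Since nmt1 is not completely off in thiamine, your cells may look closer to a single mutant than a true null would. Selection and variable plasmid copy number could shift lengths further. I can't predict the size, but you risk calling a strong interaction weak.

A bacterial mutant can need a plasmid for construction and then thrive without it, and it is worth checking whether yours does too before settling for repression. Save a stock, grow several lines without selection, and replica plate at each passage. Check the first sensitive clones for both deletions and absence of the supplied gene. Sequence them alongside the parent and uncured strain. If another gene is mutated, restore it and measure growth, then disrupt it alone and measure length. Provided the null holds up, image it beside plasmid-free controls in the same drug-free medium.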